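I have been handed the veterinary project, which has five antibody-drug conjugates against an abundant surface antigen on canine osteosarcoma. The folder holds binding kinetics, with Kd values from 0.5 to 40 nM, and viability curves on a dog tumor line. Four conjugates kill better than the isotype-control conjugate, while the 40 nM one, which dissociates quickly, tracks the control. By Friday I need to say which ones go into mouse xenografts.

A quick list of the four that beat isotype could omit my best drug. Nonspecific killing may occur at concentrations where the fifth barely binds, yet in tumors it may penetrate farther and clear more slowly. I will advance every well-made conjugate that internalizes and binds cells specifically when titrated well above Kd. Then I will lower matched xenograft doses in threefold steps, including isotype, and follow regrowth for six to seven weeks and blood levels for at least three. Evidence for this advantage is narrow, so durable low-dose control and tolerability will decide.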